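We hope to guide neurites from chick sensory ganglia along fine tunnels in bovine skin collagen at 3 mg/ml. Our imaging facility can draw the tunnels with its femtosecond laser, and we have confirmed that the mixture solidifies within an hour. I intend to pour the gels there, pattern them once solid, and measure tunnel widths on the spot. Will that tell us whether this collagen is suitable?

It could mislead you. The laser opens tunnels with bubbles, and newly solidified collagen can seal up once they subside, after you have measured. Pour a day ahead and keep the gels moist. About 24 hours suits 4 mg/ml rat-tail collagen, giving lasting tunnels near 8 µm, but that guidance is qualitative and may not transfer to bovine material. Draw matching tunnels at, say, 1, 24 and 48 hours. When no gas remains, check reflectance cross-sections and 0.5 µm bead passage. Add ganglia using the earliest age that consistently passes both.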